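It seems obvious that the best gene-silencing RNA is the one that dims a fluorescent reporter most. Yet long target inserts can make good silencers look mediocre, especially at sites far from the fluorescent gene, possibly through altered RNA folding.

Likewise, the widest halo on oil-misted agar seems to identify the most active bacterial surfactant. But halos also reward mobility, and a strong producer can rank low, probably because its surfactant dissolves poorly. Each ranking mixes the wanted property with an irrelevant one.

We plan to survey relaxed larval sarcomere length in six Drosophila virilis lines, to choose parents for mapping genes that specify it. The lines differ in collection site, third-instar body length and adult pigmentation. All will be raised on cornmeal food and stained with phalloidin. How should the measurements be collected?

This ranking, too, spans samples with an extra difference that may enter the score. Body length corresponds to insert length or mobility. Larger melanogaster larvae can have longer sarcomeres, so we might choose our biggest and smallest lines and end up mapping growth. That relationship varies between labs and needs testing in virilis. A reporter can be shortened, but fibres must be matched by selection.

1. Collect similarly sized larvae without body-shape markers. In melanogaster, Tubby shortens sarcomeres.
2. Score crawling, because reduced contraction can lengthen them.
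3. Pin uniformly and measure the same ventral-longitudinal muscle throughout, including its total length.
4. Plot sarcomere length against fibre length within each line in a pilot.
5. Fix a window that all lines share, using melanogaster's 400–500 µm only if it fits.
6. Rank lines by per-larva means inside that window, and record exclusions.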